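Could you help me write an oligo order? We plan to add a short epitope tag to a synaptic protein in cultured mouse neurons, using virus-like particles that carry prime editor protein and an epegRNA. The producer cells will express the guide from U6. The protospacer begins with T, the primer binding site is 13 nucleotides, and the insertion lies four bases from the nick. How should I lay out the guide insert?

Start from the fact that your neurons get one small delivery and can make no more. When a component is continually replaced, a design that works a little less well often goes unnoticed. When it is scarce and supplied once, the same compromise can set the yield.

Your scarce component is likely to be the epegRNA, which binds Cas9 less tightly than an ordinary guide. The compromise would be the G that people routinely put ahead of a T to help U6. That overhang probably weakens loading further, and could leave you with few tagged neurons and the impression that the tag is too long to insert.

At some targets the extra G costs three- to fivefold in editing, so keep the spacer at 20 nucleotides. Order the native sequence immediately upstream of the PAM, T included, and ideally a second version with that T replaced by G. Make sure that neither the vector nor the cloning overhang contributes another G. Produce both in parallel, sequence about three days after treatment, and take whichever 20-mer edits better at matched, subsaturating particle doses.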